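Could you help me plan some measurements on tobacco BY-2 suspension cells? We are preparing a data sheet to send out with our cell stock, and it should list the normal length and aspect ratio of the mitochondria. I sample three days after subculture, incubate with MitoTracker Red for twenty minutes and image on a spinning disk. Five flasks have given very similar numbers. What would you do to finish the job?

I would base the data sheet on unstained cells from your stock that stably express a mitochondrial matrix fluorescent protein. In Arabidopsis, your dye can inflate apparent size and elongation. Support for that is limited and does not establish what happens in tobacco, but your five flasks would agree even if all were affected.

1. Establish the reporter culture and measure it on day three. Cross-check with an outer membrane label, since either protein might influence shape.
2. Split samples from several flasks. Give one portion your usual stain and the other only solvent, with equal washing and mounting times.
3. Analyze the protein's fluorescence in both portions with fixed settings. Average the flask medians and calculate the percentage shift as 100 × (stained / mock − 1), with a confidence interval across flasks. Do this for length and aspect ratio.
4. Recommend the dye to recipients only if those intervals exclude shifts that would matter to them. Otherwise, retest with less dye for less time.

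If the sheet must go out sooner, state that its figures describe stained cells and may be higher than native values.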